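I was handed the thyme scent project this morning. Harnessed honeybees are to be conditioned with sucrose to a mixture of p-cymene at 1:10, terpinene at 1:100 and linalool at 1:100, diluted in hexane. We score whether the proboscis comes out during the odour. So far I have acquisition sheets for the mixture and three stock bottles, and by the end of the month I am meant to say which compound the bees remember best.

My first thought is to present each compound at its training strength. But what would three high response rates tell me? A bee cannot score more than yes, and a strong odour may get that yes from a faint memory. I need a stimulus weak enough that only a good memory sustains the response.

So all three get the same series: 1:1000, 1:100 and 1:10. I expect the answer at 1:1000, tenfold below the minor components. Simply matching everything at 1:100 could leave the ceiling in place.

Silence might also mean that a bee smelled nothing, so I will first establish that other bees can learn and discriminate each compound at 1:1000. Then comes a pilot, since support for that exact dilution is narrow. If every compound still rivals the mixture, I dilute again. If none works, I try something like 1:300.

For the main run I want at least 30 bees per mixture, given three rewarded trials at ten-minute intervals and a fourth the following morning. Unrewarded tests will climb from weakest to strongest, with compounds shuffled at each level. Between tests I will reward the mixture to hold off extinction, for only 0.5–1 second so the bees stay hungry. Any that stop answering the mixture get excluded and counted in the report.

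I also need each compound to take a turn as the major one, plus an equal-ratio group. If concentration drives learning, the lead should move with it.

The analysis is Cochran's Q followed by McNemar tests against the mixture, with a threshold of 0.0056 for nine comparisons. I will show proportions, since failing to find a difference does not prove equal learning. My ascending order mixes concentration with accumulated training, so separating those would take a group per dilution. Whatever ranking emerges belongs to this mixture alone.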